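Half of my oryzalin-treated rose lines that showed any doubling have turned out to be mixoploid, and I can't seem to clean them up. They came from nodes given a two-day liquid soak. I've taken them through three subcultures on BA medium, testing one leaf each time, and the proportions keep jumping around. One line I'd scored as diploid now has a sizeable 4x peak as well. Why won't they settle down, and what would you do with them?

They're most likely chimeras. Oryzalin doubled only some meristem cells, so each leaf inherits a different mixture, and your "diploid" leaf probably missed a doubled sector. Axillary shoots preserve the meristem's layers, so subculturing alone may never resolve them.

- Cut the lines richest in 4x into single nodes, favouring buds beside high-scoring leaves, and track each shoot separately.
- Test two leaves per shoot and reselect for two or three rounds. Include an untreated control, because diploid G2 nuclei also appear at 4x.
- If proportions plateau, suspect a layered chimera and try adventitious regeneration from leaflets. Failing that, treat fresh, tiny shoot tips.

Accept a line after two consecutive clean rounds, then recheck leaves and roots after potting. For breeding, a chimera with a doubled L2 layer can suffice, so check pollen size before discarding one.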